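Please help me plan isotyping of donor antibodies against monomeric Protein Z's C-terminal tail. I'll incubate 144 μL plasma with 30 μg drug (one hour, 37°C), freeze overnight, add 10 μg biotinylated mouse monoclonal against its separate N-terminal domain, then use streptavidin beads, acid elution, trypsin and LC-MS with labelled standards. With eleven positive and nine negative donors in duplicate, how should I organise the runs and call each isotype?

Competition between donor and capture antibodies would selectively lose positive complexes. However, it would require overlapping sites or substantial steric obstruction, and these antibodies bind separate domains at opposite ends of the drug. Appreciable loss by this route is unlikely. Because the drug is monomeric, each molecule offers one tail and one free capture domain.

Capture capacity matters more for calibration. Ten micrograms of monoclonal provides about 0.13 nmol of sites, whereas 30 μg of drug is 0.6 nmol at an illustrative 50 kDa. Only part of the drug, and hence of the bound antibody, will be recovered. Labelled peptides added afterwards cannot correct that loss. The fraction should be broadly similar across donors given fixed drug excess, so it mainly costs sensitivity and makes amounts semiquantitative. A positive antibody titrated into plasma before incubation will show whether sensitivity is adequate.

Background also need not cancel between donors. Plasma immunoglobulin sticks to beads, and an occasional donor has anti-mouse antibodies or rheumatoid factor that binds the capture reagent. This is unlikely to dominate the panel, but could miscall an individual, so each donor needs a parallel aliquot without drug.

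The plan is workable. Process the 40 preparations as two balanced batches, each containing one replicate of every donor alongside its no-drug partner, with identical freezing, sufficient beads, and low and high positive controls. Randomise injections, with blanks after high samples. Monitor human-specific constant-region peptides for IgG1–4, IgA, IgM and IgE, checking that the mouse antibody contributes no signal.

For each isotype, set a provisional cut point from the nine negative donors' averaged peptide-to-standard ratios, using the mean plus three standard deviations, on a log scale if skewed. Where negatives are undetectable, use the quantification limit. Call an isotype positive when both replicates exceed that threshold and clearly exceed the donor's no-drug signal. Repeat discordant results, confirm borderline ones by competition with free tail peptide, and report the remainder as not detected.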